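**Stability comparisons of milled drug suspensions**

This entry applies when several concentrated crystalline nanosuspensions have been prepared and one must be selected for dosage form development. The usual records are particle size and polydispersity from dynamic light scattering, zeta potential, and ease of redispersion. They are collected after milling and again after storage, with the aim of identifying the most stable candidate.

Check for needles by optical microscopy before ranking candidates or calling any stable.

1. Inspect fresh, redispersed, undiluted samples at 200× and 500×, because light scattering can miss sparse large crystals.
2. Reinspect passing batches after ten days sealed at room temperature and 40 °C, because warmth speeds growth.
3. Reject batches with needles longer than 2 µm, because acceptable size, polydispersity, zeta potential and redispersion cannot rule out recrystallisation.
4. Never favour a batch on fineness alone, because smaller particles dissolve more readily and feed needles, particularly with appreciably soluble drugs.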